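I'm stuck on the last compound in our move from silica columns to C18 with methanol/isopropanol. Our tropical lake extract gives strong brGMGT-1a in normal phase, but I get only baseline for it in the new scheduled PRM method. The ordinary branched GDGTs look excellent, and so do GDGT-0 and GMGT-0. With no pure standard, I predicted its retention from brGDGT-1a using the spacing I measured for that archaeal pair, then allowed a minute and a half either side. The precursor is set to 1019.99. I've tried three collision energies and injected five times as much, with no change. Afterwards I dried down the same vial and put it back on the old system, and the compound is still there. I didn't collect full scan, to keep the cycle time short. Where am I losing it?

Most likely your scheduled window closes before it elutes. On C18, GMGT-0 runs a few minutes ahead of GDGT-0, but expect brGMGT-1a just after brGDGT-1a, within about a minute and possibly as a double peak. The archaeal spacing therefore puts your window too early, and PRM records nothing for that target outside those three minutes. Your recovery test shows that it survives in the vial.

1. Inject the lake extract at normal loading with full scan and unscheduled PRM on 1019.994, acquiring through the wash. Extract that mass at 5 ppm and look first on and just after the tail of brGDGT-1a, then across the run, since spacing and splitting may vary with column, gradient and sample. BrGDGT-1b has the same formula, so check that you haven't already assigned your missing peak to it. The brGMGT should largely lack the fragments from losing one alkyl chain. Then optimise collision energy and reschedule around the measured time. If there are two peaks, presumably isomers, confirm and integrate both.

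2. If only 1b appears, look in the same file for the ammonium and sodium adducts at 1037.021 and 1041.976. This is less likely given your good brGDGT signals, but if either dominates, target the ammonium ion or adjust the source to favour protonation.

3. Should those be missing too, extend the isopropanol-rich hold by 15 minutes in the unlikely case that it is still on the column.

If the assignment remains unclear, collect the brGMGT peak from the normal-phase system, dry it and inject it on C18 in your usual solvent. That gives you a retention standard free of 1b.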